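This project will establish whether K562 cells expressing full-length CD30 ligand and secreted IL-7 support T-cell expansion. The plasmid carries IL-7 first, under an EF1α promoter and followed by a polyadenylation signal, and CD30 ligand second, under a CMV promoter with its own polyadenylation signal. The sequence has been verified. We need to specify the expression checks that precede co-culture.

We will use the plasmid as built, checking surface ligand by flow cytometry and IL-7 by ELISA at about 48 hours against empty-vector controls. Moving a type II ligand to the front is advisable when it follows a secreted protein in one 2A-linked reading frame, where display can collapse despite normal secretion. Here, each gene has its own promoter and transcript, so the ligand is translated independently and that concern does not apply. Co-culture will begin once both products are confirmed, with no reversed construct required.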